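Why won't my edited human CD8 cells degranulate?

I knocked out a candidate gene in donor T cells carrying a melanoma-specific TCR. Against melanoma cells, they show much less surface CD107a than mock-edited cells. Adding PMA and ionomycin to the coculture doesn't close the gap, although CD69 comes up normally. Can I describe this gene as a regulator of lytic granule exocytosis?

Not yet. Those drugs bypass TCR signalling, but robust degranulation still needs integrins to grip the target. Poorly adhering cells can give your result, even with normal centrosome polarisation.

Run drugs without targets, and subtract that CD107a signal from drugs plus targets. If only this increment shrinks, suspect contact and test flow conjugation, ICAM-1 adhesion and integrin pulling. A weaker drugs-only response suggests faulty secretion, provided controls clearly exceed background.

The evidence is mostly from mice and varies between labs, so check how much LFA-1 blockade suppresses your drug-treated control cocultures.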